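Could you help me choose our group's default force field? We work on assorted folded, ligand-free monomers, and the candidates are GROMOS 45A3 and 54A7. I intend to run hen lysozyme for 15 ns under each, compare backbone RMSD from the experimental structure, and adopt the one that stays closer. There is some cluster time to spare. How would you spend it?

Most people would add lysozyme replicates, but their error bars miss variation between proteins. In such short GROMOS runs, both protein and starting velocities outweigh the force field, and better RMSD often costs something elsewhere.

Spend it on five diverse proteins, in triplicate under matched conditions. Within each, compare the force fields on RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. Should the proteins disagree, try more, using a mixed-effects model with force field fixed, and protein and nested replicate random. If one candidate leads across proteins and metrics, adopt it provisionally. Otherwise, report the trade-offs.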